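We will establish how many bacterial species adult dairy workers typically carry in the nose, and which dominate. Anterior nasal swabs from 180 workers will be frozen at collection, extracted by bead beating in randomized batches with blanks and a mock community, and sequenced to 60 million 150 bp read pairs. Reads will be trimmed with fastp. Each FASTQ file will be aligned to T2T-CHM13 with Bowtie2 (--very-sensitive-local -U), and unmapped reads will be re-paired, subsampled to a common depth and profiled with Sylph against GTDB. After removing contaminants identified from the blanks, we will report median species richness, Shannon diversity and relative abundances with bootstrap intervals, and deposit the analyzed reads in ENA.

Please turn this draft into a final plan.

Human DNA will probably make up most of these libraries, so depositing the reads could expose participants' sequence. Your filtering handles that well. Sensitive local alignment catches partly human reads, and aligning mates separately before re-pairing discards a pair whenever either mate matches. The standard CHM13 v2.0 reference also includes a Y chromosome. Could a filter chosen for privacy also change the number you want to report? Local alignment accepts short matches, so it can discard bacterial reads, and species near the detection limit have few to spare. That makes richness worth checking, but the size of the effect cannot be worked out. There is limited experimental evidence that this stringency can cut Sylph richness by roughly two-thirds relative to default filtering, while overall composition barely moves. The vanished species might be real, or false calls supported by leftover human reads, so neither count can be presumed correct.

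For the final plan, collect, extract and sequence as drafted, keeping the raw reads under controlled access. Filter every sample against T2T-CHM13 twice, with your settings and with default end-to-end alignment. Subsample both versions to the same depth, then profile and decontaminate them identically. Report richness, Shannon diversity and dominant species under each filter, stating which conclusions hold under both. Deposit only the stringently filtered reads.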